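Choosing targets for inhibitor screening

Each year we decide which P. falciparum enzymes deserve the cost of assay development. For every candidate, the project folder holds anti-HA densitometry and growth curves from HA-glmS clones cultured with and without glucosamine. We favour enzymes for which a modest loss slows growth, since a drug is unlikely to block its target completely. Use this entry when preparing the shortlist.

1. Hold off ranking by HA loss. Cassette insertion can shift expression, so a good target could be discarded without ever having been depleted. Losing two thirds of a tripled supply leaves a normal amount. We cannot yet predict which loci shift, so check each.
2. Grow the parent and independent clones with and without glucosamine, in at least three biological replicates, preferably for three cycles or longer. The treated parent exposes effects of glucosamine itself.
3. Quantify stage-matched samples with a native-protein antibody or targeted mass spectrometry, because the parent is invisible to anti-HA. Normalise for loading.
4. Record untreated clone / untreated parent as B, treated clone / untreated clone as r, and W = B × r, with uncertainties. W places every candidate on the wild-type scale.
5. Rank by growth relative to the parent at the measured W, because a drug must act on unedited parasites. Favour clear defects at modest true depletion.
6. Mark normally growing candidates with W near or above one as untested, and seek stronger depletion or conditional deletion. Leave those without parental data unranked, since their true depletion is unknown.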